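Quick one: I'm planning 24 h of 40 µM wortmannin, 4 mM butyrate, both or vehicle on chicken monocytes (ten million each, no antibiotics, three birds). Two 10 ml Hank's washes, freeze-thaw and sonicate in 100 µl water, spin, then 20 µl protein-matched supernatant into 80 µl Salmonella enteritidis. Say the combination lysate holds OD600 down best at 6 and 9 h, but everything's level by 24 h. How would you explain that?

Let's follow what reaches the bacteria, since leftover drug could in principle slow them without any help from the monocytes. If we leave roughly 100 µl behind at each spin, two 10 ml washes dilute the medium about 10,000-fold. Even ignoring dilution during lysis, the fivefold assay dilution leaves about 0.1 µM butyrate and 1 nM wortmannin. Butyrate needs millimolar concentrations to inhibit Salmonella, so we are far short.

What about drug inside the cells? Ten million monocytes occupy a few microliters. If they retained the full treatment concentrations through both washes, we would get roughly 30 µM butyrate and 0.3 µM wortmannin in the assay. In practice, butyrate washes out and is metabolized. Wortmannin could accumulate somewhat, but it decays in medium, binds covalently to proteins, and has no PI3K target in Salmonella. Direct inhibition is therefore very unlikely. With no antibiotics present and protein matched, the difference most plausibly comes from what the cells made.

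Next we ask whether convergence at 24 h undermines the early effect. We add one finite dose of lysate, whose active components can be bound or degraded while surviving bacteria multiply. Modest initial killing or a longer lag shifts the curve later, but every culture eventually reaches a similar nutrient-limited plateau. The 6 and 9 h readings are the informative ones.

So we would read this as the combination increasing the monocytes' soluble antibacterial activity more than either agent alone, enough to delay Salmonella growth without eliminating it. Increased host defense peptides are the likeliest explanation, since butyrate induces these in chicken monocytes and wortmannin could augment that response. Measuring peptides such as AvBD9 would test that mechanism, and early colony counts would distinguish killing from slowed growth. The combination ranking best does not by itself establish synergy.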